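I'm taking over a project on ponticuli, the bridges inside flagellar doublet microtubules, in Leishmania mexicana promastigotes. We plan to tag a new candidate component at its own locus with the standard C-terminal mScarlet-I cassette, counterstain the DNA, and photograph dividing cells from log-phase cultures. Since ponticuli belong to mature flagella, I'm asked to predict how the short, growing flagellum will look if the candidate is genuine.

Overexpression from a multicopy plasmid would be most people's first concern, but we're tagging the chromosomal gene.

Still, staying at the locus doesn't leave the gene as it was. I'm asking a question about timing with a tool that rewrites some of the things that could set it. A protein freed from its normal restraints may be built in early and still look perfectly at home.

Our cassette swaps out the 3′ untranslated region (UTR), and these organisms do most of their regulating after transcription. It also adds a bulky domain that might disturb contacts that delay entry. My prediction for the native protein is little or none in the growing flagellum, but the fusion might light both equally, and we'd strike off a real component.

How likely is that? In Trypanosoma brucei, two ponticulus proteins favour the old flagellum when tagged N-terminally, and C-terminal tagging disrupts the pattern although they remain in the axoneme. Neither explanation has been tested. One of them keeps its preference with a C-terminal tag in L. mexicana, so our construct may be fine, but that doesn't clear a different protein.

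I'll say that a dim new flagellum would fit, and that equal brightness would tell us only about the fusion. Alongside it I'll build an N-terminal mScarlet-I line with the native 3′ UTR intact. For each cell I'll subtract background, divide new by old intensity per unit length, and plot that against the new flagellum's length. If the N-terminal line alone gives low ratios, I'll suspect that the other tag hides late addition. Since either tag can perturb a protein, an antibody on untagged cells should decide any disagreement.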